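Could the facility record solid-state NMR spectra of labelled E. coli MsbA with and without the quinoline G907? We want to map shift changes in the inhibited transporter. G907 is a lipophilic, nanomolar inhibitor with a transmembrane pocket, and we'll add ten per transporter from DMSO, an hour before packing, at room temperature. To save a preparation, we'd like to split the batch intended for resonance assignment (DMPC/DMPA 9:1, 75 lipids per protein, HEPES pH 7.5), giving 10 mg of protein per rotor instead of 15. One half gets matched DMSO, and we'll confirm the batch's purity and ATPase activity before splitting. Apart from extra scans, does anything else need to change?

Dropping from 15 to 10 mg costs about 2.25 times as many scans for equal signal-to-noise, which is already anticipated. Matched DMSO covers solvent effects, and splitting one batch removes differences between preparations. The harder question is whether the treated rotor will contain inhibited protein.

A tenfold excess of a nanomolar ligand for an hour normally ensures saturation. That rule comes from binding in solution, where the ligand moves freely and the protein is in the state for which the potency was measured. Does either condition hold here?

G907 must probably enter the bilayer to reach its pocket. DMPC melts near 24 °C and DMPA raises the transition, so at room temperature these membranes may be largely ordered, although so much protein will broaden the transition. A lipophilic compound delivered from DMSO could precipitate before entering. Even after entry, the thin, saturated bilayer differs from both detergent and the E. coli membrane, and could change the pocket's shape or accessibility. A lipid mixture chosen for good assignment spectra need not preserve nanomolar inhibition.

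Simple shortage of compound is less worrying, since ten molecules per 75 lipids is a high local concentration. Yet that loading could itself perturb the bilayer and move some resonances. Shift changes would therefore not prove inhibition, while unchanged spectra could merely mean an empty pocket. The planned purity and ATPase measurements show that MsbA is intact and active, but not that it responds to G907 in these lipids.

I would extend the ATPase assay before committing the batch. Treat small aliquots with G907 or DMSO at the intended ratios, time and temperature, and assay as near room temperature as practical, since warming could melt the membrane and conceal a loading problem. If inhibition approaches the maximum expected for G907, split and pack as proposed. If it is weak, keep this batch whole for assignment and prepare the treated and control pair in a more native mixture such as POPE/POPG, loading above its transition and packing only once it passes the same assay.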